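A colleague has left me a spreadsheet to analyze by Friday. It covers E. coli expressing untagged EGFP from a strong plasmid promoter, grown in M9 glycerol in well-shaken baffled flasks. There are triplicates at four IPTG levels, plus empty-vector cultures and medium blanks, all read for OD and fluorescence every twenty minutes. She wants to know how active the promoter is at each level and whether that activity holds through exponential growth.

The natural first move is to divide fluorescence by OD and read the result as promoter output. Is there a reason not to? Strong plasmid expression in glycerol minimal medium is where EcFbFP and PpFbFP can drift downward under a steady promoter, partly from degradation and possibly from lack of flavin. With either of those, I'd want iLOV and a matched YFP or GFP strain before believing a trend.

But her reporter is EGFP. It forms its own chromophore without flavin, it is stable when untagged, and the shaken flasks supply the oxygen it needs. It is already the sort of protein I'd use as the reference. The ordinary analysis applies, with no new constructs or blots.

First, I'll subtract the medium blanks and calculate fluorescence/OD. Taking away the empty-vector ratio at comparable density gives the corrected value, c.

Second, I'll plot ln(OD) against time for every flask, keep the linear portion, and take its slope as the growth rate μ. Comparing those rates with the empty vector will show whether higher induction burdens the cells.

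Third, I'll regress ln(c) on time over the same interval to get the slope s. Production per biomass is then c(μ + s), which reduces to cμ when the ratio is flat.

Fourth, I'll interpret the slopes. A value near zero means steady expression, and a positive one soon after induction can simply mean EGFP is still building toward its plateau. A value near −μ means production has stopped and growth is halving the signal each doubling. A steeper fall would need some loss besides dilution.

Finally, I'll send her production against time and IPTG level, with the spread across triplicates. If production falls during balanced growth, I'll report it as reduced expression from the promoter.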